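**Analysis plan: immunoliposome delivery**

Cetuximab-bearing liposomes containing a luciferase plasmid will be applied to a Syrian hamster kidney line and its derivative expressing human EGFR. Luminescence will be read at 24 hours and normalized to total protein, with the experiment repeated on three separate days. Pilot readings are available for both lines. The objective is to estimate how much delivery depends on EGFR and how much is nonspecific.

Background will come from blocked engineered cells, because cetuximab may recognize hamster EGFR despite missing mouse EGFR. Both lines will receive vehicle, liposomes, or liposomes plus free cetuximab, added an hour earlier and maintained throughout (initially 80 µg/mL, titrated to plateau). Within each line, receptor-dependent delivery will equal U − B, the vehicle-subtracted unblocked reading minus its blocked counterpart. Parental signal will be called nonspecific only to the extent that it survives blocking. Because hamster cross-reactivity remains genetically unconfirmed, any reproducible parental decrease will be attributed to it provisionally, pending knockdown.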